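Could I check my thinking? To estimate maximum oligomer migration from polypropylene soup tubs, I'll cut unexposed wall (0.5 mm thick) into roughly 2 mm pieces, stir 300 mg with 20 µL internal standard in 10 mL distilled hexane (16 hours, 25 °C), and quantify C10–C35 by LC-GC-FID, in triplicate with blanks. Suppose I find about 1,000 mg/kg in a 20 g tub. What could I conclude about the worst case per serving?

The arithmetic gives 1,000 mg/kg × 0.020 kg, or 20 mg of extractable C10–C35 material per tub. Its value as a worst case depends on how an oligomer's opportunity to escape into hexane compares with its opportunity to escape into soup.

An oligomer starts in the amorphous regions between polypropylene crystallites, at most 0.25 mm from a face. In dry plastic at 25 °C it would barely move overnight, which raises the possibility of serious under-extraction. Over the first hours, however, hexane enters and swells those regions, increasing mobility by orders of magnitude. Once outside, the molecule meets a large excess of good solvent and stays dissolved. For this thickness, 16 hours gives about half recovery at a diffusion coefficient of 2 × 10⁻⁹ cm²/s and about 90% at 10⁻⁸ cm²/s. That is a plausible rough range for swollen polymer, so some shortfall is likely among the heaviest oligomers, but an order-of-magnitude underestimate is unlikely. Re-extracting the same pieces would size the remainder if total content were needed.

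In service, the same molecule sits in largely unswollen plastic against a mostly watery food. It moves little during chilled storage and faster during minutes of hot filling or reheating, with fat helping to receive it. The heavy, deeply buried molecules that hexane misses are also those least likely to reach the soup, so incomplete recovery is unlikely to undo the estimate's conservatism.

About 20 mg per tub is therefore a reasonable screening worst case, assuming that the wall is representative and everything extracted transfers. That means 20 mg per serving for a single-serving tub, or 10 mg if it holds two. Actual migration will probably be much lower. The figure covers only hexane-extractable C10–C35 material and does not by itself establish actual exposure or health risk.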